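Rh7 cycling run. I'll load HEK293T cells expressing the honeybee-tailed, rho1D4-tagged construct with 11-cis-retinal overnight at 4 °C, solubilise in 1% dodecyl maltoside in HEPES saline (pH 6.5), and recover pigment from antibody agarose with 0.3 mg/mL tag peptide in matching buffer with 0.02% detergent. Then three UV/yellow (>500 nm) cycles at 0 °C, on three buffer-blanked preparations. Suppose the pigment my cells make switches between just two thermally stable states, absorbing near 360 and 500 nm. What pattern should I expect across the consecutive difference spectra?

Both states absorb some ultraviolet light, so UV drives the pigment towards a photostationary mixture. Above 500 nm, essentially only the photoproduct absorbs, so sufficient yellow light returns virtually everything to the 360 nm state. Each cycle therefore starts from the same composition, and because retinal stays bound, none is consumed.

Detergent shortage could cause progressive aggregation, but 0.02% dodecyl maltoside is roughly 0.4 mM, about twice its critical micelle concentration, against probably micromolar pigment or less that is already coated with detergent. Losses at 0 °C should be small. Photodamage is also unlikely to compete: switching takes only a few absorbed photons per molecule, whereas destruction typically takes orders of magnitude more.

Subtracting each preceding scan should give alternating mirror-image spectra. Every UV step will show a loss near 360 nm and a gain near 500 nm, and every yellow step will show the equal and opposite change. With illumination taken to its endpoint, all three cycles, including the first, should nearly superimpose and cross zero at one isosbestic wavelength, roughly 400 to 430 nm. The two lobes need not be equal in height, and amplitudes will scale with each preparation's yield.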